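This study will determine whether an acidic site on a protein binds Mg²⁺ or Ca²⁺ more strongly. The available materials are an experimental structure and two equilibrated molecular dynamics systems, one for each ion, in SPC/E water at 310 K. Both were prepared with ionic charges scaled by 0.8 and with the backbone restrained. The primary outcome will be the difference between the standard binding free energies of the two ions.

Each ion will be calibrated separately before any protein comparison. A shared factor of 0.8 can represent Mg²⁺ adequately yet underbind Ca²⁺, producing a spurious magnesium preference of roughly 3 kJ/mol at one carboxylate. Longer sampling cannot remove this error.

1. We will simulate each ion with acetate, starting from 0.80 for Mg²⁺ and 0.85 for Ca²⁺. Each factor will also apply to the binding partner, and every box will remain neutral.

2. Well-tempered metadynamics will bias the ion's distance to each carboxyl carbon and, because dehydration is slow, its water coordination number. Switching radii will be tuned to give bulk coordination of six for Mg²⁺ and seven for Ca²⁺.

3. We will calculate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Here Pb and Pu are reweighted bound and unbound populations, and Vu is the accessible unbound volume. Activity coefficients follow log₁₀γ ≈ −0.52z²√I for charge z at low ionic strength I.

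4. Ion–carbon distances below 0.4 nm will count as bound. We will vary this cutoff, since experiments may also count solvent-shared pairs.

5. We will adjust either factor if acetate binding misses its experimental target, which is −7.3 to −3.4 kJ/mol for Mg²⁺ and −6.8 to −2.5 kJ/mol for Ca²⁺. Ion–oxygen distances must stay near 0.21 and 0.23 nm, respectively.

6. The protein will be run with the calibrated factors, and its selectivity will be reported beside acetate's. Only a preference clearly beyond that baseline will be attributed to the site.

7. We will repeat the calculation with a second backbone conformation, because the width of a restrained site can shift selectivity by a few kJ/mol.

The 0.85 factor has limited support and has not been validated against protein affinities. Differences of 1–2 kJ/mol will be considered unresolved, and we will not assume that the bias adds across carboxylates. Changing the ligand, water model or ion parameters will require recalibration.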